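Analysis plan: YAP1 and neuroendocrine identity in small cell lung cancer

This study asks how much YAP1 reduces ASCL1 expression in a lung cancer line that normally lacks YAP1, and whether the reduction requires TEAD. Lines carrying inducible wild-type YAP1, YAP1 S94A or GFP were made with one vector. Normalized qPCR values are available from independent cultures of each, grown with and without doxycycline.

Both YAP1 constructs will be measured against GFP. With L defined as log2(induced/uninduced), we will report L(wild-type) − L(GFP) and L(S94A) − L(GFP) separately, using two-sided tests. A wild-type decrease with an unchanged or increased mutant value will support TEAD dependence.

S94A will not serve as the baseline. In virus-positive Merkel cell carcinoma, TEAD-binding-defective YAP1 and WWTR1 can increase the T antigen expression that their wild-type forms reduce, which inflates repression measured against them. Whether ASCL1 behaves similarly cannot be assumed, and the second contrast will test it.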